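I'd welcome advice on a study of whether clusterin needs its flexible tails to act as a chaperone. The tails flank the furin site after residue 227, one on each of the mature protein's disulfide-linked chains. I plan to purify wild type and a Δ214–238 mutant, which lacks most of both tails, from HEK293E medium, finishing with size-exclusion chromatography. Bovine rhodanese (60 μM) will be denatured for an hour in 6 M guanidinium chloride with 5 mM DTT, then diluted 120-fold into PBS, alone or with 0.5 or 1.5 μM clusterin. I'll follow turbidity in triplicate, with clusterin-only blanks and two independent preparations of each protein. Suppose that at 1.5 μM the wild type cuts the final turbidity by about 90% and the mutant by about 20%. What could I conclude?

Let's list what differs between our two proteins besides the tails. The deletion removes the furin site, so we are comparing a two-chain wild type with a single-chain mutant. Could that alone take protection from 90% to 20%? Cleavage would have to be close to an on-switch for chaperone activity. Yet the disulfides form before furin acts, and the cut falls in a flexible segment, leaving the chains joined. We would expect it to free the tails without rebuilding the core, and uncleaved clusterin is known to be capable of chaperone activity. A shortened connection could strain the fold, but normal secretion and a size-exclusion profile resembling wild type would argue against gross damage.

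Next, we ask whether the carryover really cancels. Dilution gives us 0.5 μM rhodanese, 50 mM guanidinium and about 42 μM DTT in every reaction. The proteins could differ in their sensitivity to reduction, and the DTT does exceed clusterin's disulfides. However, that little DTT at neutral pH should reduce structural disulfides slowly, while rhodanese begins aggregating within minutes. Neither additive is likely to disable the mutant selectively in that time.

Could we simply be adding less usable mutant? At 1.5 μM we have a threefold excess over client, and such a large gap would probably require a severalfold shortfall. That is unlikely in two independent, size-purified preparations, and wild type at 0.5 μM shows us directly what a threefold shortfall looks like. The blanks cover scattering by clusterin itself.

We can reasonably conclude that the tail region, residues 214–238, is needed for most of clusterin's ability to suppress rhodanese aggregation under these conditions. We haven't shown that the tails bind the client directly, or that every client needs them. A furin-site point mutant that keeps the tails would formally separate cleavage from tail loss, and we should expect it to protect much like wild type.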